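Can adding more material give you less to measure? Certain plant flavonols stop staphylococci growing at moderate doses, yet allow growth at higher ones, possibly because the molecules clump. A screen run only at the top dose discards them.

Likewise, a slowly disintegrating gel film can release fewer milligrams of a poorly soluble drug when loaded with more, probably because drug precipitates inside. In both, crowding makes useful material look useless.

**Exercise.**

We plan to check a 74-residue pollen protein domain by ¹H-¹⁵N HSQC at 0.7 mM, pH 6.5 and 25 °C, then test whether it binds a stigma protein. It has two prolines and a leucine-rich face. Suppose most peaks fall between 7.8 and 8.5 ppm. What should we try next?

**Solution.** Here too, something greasy is judged at one high loading, where it may collect into forms that respond poorly. Protein concentration corresponds to dose, and dispersed peaks to activity. In NMR specifically, large particles lose their rigid-core peaks while floppy segments stay visible, so a folded domain that aggregates can appear disordered.

Before refolding, dilute to about 20 μM, acquire much longer, and add CHAPS stepwise up to about 10 mM. Dispersed peaks appearing, with the total approaching 71, would indicate a probable fold. Because detergent may impede binding, also add a slight excess of unlabeled domain to ¹⁵N-labeled stigma protein without CHAPS, watching for weakened or shifted peaks.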